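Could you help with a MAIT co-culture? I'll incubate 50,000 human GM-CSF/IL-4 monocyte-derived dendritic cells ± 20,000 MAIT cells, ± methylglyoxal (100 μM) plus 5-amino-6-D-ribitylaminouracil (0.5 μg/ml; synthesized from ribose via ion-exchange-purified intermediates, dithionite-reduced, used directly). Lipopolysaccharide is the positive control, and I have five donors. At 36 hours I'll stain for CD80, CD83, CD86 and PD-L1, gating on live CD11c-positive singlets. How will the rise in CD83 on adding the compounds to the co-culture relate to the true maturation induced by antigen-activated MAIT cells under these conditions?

Antigen supply comes first. At 0.5 μg/ml, the aminouracil is roughly 2 μM, giving methylglyoxal a fiftyfold excess. The precursor oxidizes readily and the resulting 5-OP-RU decays within hours, but MAIT cells respond at nanomolar levels or below, and MR1 binding stabilizes the ligand. Even 1% conversion gives about 20 nM. Several equivalents of residual dithionite would contribute roughly 10 μM, too little to exhaust the methylglyoxal.

The preparation could also mature dendritic cells directly, particularly through endotoxin from water or resin. However, reaching an active concentration of roughly 0.1 ng/ml would require about 200 ng per milligram of compound, which is heavy contamination. Methylglyoxal at 100 μM is largely scavenged or metabolized and is unlikely to induce much CD83. The dendritic cells given compounds without MAIT cells test both possibilities.

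The CD83 rise should therefore closely approximate true MAIT-induced maturation, with little contribution from the compounds alone. For each donor, subtract any compound-induced rise in dendritic cells alone from the rise in co-culture. Report fluorescence intensity alongside percentage positive, which can plateau. If the compounds alone unexpectedly raise CD83 substantially, test for endotoxin before relying on that subtraction, because the signals may not be additive.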